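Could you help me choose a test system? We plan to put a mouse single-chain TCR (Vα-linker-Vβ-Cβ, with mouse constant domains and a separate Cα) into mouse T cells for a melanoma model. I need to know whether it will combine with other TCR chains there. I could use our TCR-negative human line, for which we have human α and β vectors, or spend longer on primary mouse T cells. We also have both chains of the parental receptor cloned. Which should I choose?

Choose the primary mouse cells. In TCR-negative human cells, a lone α can bring this design to the surface, while human β can remove most pairing with human α. Whether mouse β protects in mouse cells is uncertain. Mouse α can mispair heavily with a mouse single-chain TCR even in primary human T cells, so assume no protection when constant domains match.

1. Silence the construct with a CDR3α point mutation. Verify that, with Cα, it reaches the surface but binds no multimer.
2. Express it in mouse T cells with parental α, substituting Cα for background. Restored multimer binding indicates that the full chain's Vα has replaced the tethered one. This cannot reveal new specificities.
3. Measure function against pulsed peptide and processed antigen, since peptide can expose otherwise weak hybrids.
4. Use your line only as a side check, testing parental α with and without mouse β of another Vβ family.

If hybrids persist, try a Vα-linker disulfide and retest. Let the mouse T cells decide whether the construct goes forward.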